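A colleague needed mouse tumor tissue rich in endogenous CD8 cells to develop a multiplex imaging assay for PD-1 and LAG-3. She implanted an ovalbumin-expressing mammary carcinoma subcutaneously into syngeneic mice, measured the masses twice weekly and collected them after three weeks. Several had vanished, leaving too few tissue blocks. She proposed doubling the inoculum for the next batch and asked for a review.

Doubling the cells leaves the probable cause of the losses, early CD8 killing, untouched. A better plan is to pair 2.5–5 million cells with one intraperitoneal injection of 200 µg of depleting anti-CD8 on the same day. This can make every animal a tissue donor.

Her imaging targets should still be there. CD8 cells repopulate over about three weeks, enter the tumor in large numbers and express exhaustion markers, likely driven by persisting antigen. She should verify depletion within days and recovery weekly, staining blood with an unblocked clone, before collecting within humane endpoints.

This expectation comes from a pancreatic model, so she should first check take, growth and infiltration in her mammary line alongside isotype controls. She also cannot assume an unchanged repertoire or residency phenotype.

If the assay is later used to evaluate immunotherapy, she will need identically treated undepleted animals and CD103 staining of tumor-specific CD8 cells in both groups. Cures from radiation plus anti-CTLA4 can be lost after a brief interruption of implantation immunity. That remains an untested risk for therapy begun three weeks after depletion.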